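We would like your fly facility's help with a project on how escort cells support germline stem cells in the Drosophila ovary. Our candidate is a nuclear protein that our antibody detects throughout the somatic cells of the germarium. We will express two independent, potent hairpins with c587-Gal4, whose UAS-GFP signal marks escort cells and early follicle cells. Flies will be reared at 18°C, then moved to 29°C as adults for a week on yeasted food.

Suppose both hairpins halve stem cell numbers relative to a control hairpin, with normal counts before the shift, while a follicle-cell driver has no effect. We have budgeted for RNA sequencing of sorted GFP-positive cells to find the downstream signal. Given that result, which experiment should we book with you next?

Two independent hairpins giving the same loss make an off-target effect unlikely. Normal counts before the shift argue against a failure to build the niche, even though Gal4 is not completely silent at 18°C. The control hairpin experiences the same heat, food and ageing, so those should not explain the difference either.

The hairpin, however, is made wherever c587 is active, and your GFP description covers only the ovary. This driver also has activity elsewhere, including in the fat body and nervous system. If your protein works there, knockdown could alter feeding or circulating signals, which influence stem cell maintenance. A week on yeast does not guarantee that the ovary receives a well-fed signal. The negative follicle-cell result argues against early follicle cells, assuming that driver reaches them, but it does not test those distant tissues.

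There is a nearer gap, though. Does knockdown stop where visible GFP stops, even within the germarium? A reporter must accumulate before we can see it, whereas a little potent hairpin can destroy many transcripts. Cells that look dark could therefore lose your protein over a week at 29°C. Cool rearing would not prevent weak adult activity, and normal stem cell counts before the shift do not establish normal protein levels.

Cap cells matter most here. They contain your protein, anchor the stem cells and supply their main maintenance signal. Depletion there could halve stem cell numbers with both hairpins, while a follicle-cell driver did nothing. Sorting on GFP would then discard the responsible cells.

Reasoning identifies this risk, but cannot tell us whether or how strongly c587 depletes your protein there. Your antibody can.

I would book staining of both knockdowns and the control after exactly your temperature schedule, comparing nuclear signal in cap cells and escort cells with the same cell types in controls. Identify cap cells by position and Lamin C, independently of GFP. Hold the sequencing, because if cap cells are depleted, the phenotype cannot be assigned to escort cells until a more selective driver separates them. I am confident this staining should come first.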